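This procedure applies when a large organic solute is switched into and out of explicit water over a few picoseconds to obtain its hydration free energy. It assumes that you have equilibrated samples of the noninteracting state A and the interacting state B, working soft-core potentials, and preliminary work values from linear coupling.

A large cavity must open within picoseconds, and under linear coupling the water leaves too late. Enveloping distribution sampling reduces the resulting dissipation.

1. Retain soft cores to soften close contacts.
2. To calibrate the path, measure each state's mean μ and standard deviation σ of ΔU = U_B − U_A with the production energy definitions. Singular overlaps must not dominate.
3. Assign E = (1−λ)μ_A + λμ_B and s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). This is the key step, because negative s strengthens coupling whenever water keeps ΔU above the moving target.
4. Sweep λ linearly both ways using U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]. Changing E does work, so count it.
5. Tune the factor −10 by comparing half the summed mean works with the preliminary runs, since evidence beyond one force field is lacking.
6. Slow down if forward and negated reverse works barely overlap. Expect to need roughly 5–10 ps.
7. Add E(1) to the A-to-B Bennett acceptance ratio estimate to undo the endpoint shift.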